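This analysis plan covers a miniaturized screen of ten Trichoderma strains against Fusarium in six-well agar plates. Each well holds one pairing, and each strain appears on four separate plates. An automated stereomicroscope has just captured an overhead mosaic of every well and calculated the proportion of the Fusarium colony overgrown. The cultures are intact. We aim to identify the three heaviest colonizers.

Rank the strains by Trichoderma DNA copies per whole Fusarium colony, measured by absolute qPCR. Overhead mosaics, however sharp, miss invasion underneath the colony and differences in mat thickness.

From each well, recover all mycelium within the Fusarium boundary, including the bottom layer. Freeze and homogenize it, then extract the entire sample. Amplify a single-copy target with Trichoderma-specific primers alongside standards of known copy number. Calculate each total as copies per reaction × dilution factor × (elution volume/template volume). Select strains by mean log10 total across their four plates, reporting the uncertainty.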